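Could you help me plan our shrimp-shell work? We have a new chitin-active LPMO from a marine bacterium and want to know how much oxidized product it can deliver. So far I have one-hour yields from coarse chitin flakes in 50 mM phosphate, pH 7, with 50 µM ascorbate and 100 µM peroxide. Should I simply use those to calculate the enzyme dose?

First repeat the assay alongside MOPS at matching pH and temperature. Phosphate slows some LPMOs' copper reduction around tenfold and accelerates their inactivation. Yours may be unaffected, but evidence is too sparse to assume so.

Compare initial slopes and final yields separately. At any plateau with leftover peroxide, add enzyme; resumed consumption indicates inactivation. Measure reduction by anaerobic stopped-flow fluorescence if available.

Slower reduction costs product only when re-reduction becomes limiting, which inaccessible flakes could encourage. Vary ascorbate (25–800 µM) and chitin independently. A buffer gap widening as either falls suggests that limitation.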